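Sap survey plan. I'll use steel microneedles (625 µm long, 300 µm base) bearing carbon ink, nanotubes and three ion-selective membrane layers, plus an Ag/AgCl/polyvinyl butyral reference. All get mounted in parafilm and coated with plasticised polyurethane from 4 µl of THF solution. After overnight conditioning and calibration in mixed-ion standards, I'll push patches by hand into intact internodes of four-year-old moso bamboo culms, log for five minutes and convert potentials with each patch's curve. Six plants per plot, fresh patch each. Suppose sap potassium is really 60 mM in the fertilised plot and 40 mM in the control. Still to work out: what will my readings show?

A difference between 60 and 40 mM potassium would give about 10 mV, from 59 × log(1.5), provided that both the sensing and reference needles reached sap intact. The question is therefore what the culm experiences when the patch is pressed on.

A four-year-old moso internode presents a waxy, silica-rich skin, backed by thick-walled cells and densely packed, lignified fibre bundles. This outer region is the hardest part of the wall and is normally entered with a drill or blade. The needles are only 625 µm long, with some of that length lost in the parafilm, and their tips are rounded by several polymer coats. In the first seconds of hand pressure, the culm will probably receive only shallow dents or scratches while the needles tilt, bend or sink back into their soft mount. Over the next five minutes, its living cells and vessels remain sealed, and their potassium never meets the membrane. With no continuous electrolyte between the electrodes, there is no meaningful potential to convert.

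Pressing harder introduces a second risk. Any tip that enters must scrape through the abrasive rind, which is likely to strip the soft membranes and expose carbon or steel. These surfaces respond to redox conditions and moisture without selectivity for potassium. Calibration beforehand cannot reveal either failure, and an artefact of just 10 mV would equal the entire plot difference.

The readings will most likely be drifting, noisy or off scale, converting to erratic concentrations that recover neither 60 nor 40 mM. An occasional steady trace could come from conditioning solution trapped under the patch. Before the survey, try one patch on a spare culm, then inspect and recalibrate it. For the comparison itself, drill to a consistent depth and collect sap, or express it from wall cores, at matched heights and times, then measure potassium by electrode or flame photometry.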